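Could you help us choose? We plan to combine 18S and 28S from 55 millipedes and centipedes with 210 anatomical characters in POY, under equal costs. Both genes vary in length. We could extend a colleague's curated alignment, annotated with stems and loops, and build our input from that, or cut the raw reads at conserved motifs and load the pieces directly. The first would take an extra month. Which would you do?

The two routes differ in how much they leave the search free to change. A procedure that picks both the correspondences among observations and the explanation for them can tailor one to the other. Add a second dataset, and its preferences influence those correspondences too.

With raw pieces, your anatomical characters would help determine which nucleotides count as homologous. The tree would lean toward anatomy, and real molecular conflict could disappear from view. It would probably be shorter as well, but freer alignment naturally lowers cost, so length cannot decide between your options.

I would spend the month. Use the structural annotation to fix every region that aligns confidently across all 55 taxa, and load those as prealigned, with gaps as a fifth state. Let POY optimize only variable loops, expanding stems and slipped pairings, each as its own fragment. Keep non-homologous helices separate, code a helix's presence or absence once, and exclude the nucleotides of novel helices with no counterpart.

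The evidence for this approach is limited, and concerns stability rather than accuracy. Any mistake you fix also stays fixed, so before loading the files, fold doubtful regions with RNAalifold and confirm their stems by compensatory substitutions.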